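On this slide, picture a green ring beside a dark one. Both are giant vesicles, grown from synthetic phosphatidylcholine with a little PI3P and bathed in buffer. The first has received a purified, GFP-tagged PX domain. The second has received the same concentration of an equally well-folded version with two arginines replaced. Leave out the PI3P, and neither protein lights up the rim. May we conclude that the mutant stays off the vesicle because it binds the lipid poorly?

We may. Think about when you would hesitate. On an endosome inside a cell, a PX domain can be held by a protein as well as by a lipid, and changing two residues can disrupt both. That happens with TKS5, whose familiar double mutant also loses its association with MT1-MMP. There you would need single mutants and partner assays before blaming the lipid.

Now recall how our vesicles were made. We used synthetic lipids, and the only protein in the chamber is the one we purified. No recruiting partner is present, so the loss of one cannot explain the dark rim.

We therefore do the usual analysis. Image each vesicle at its equator with fixed settings, measure the rim intensity, and subtract the local background. Do that across independent vesicle preparations, and compare both proteins with their controls lacking PI3P. If you want an apparent affinity, titrate the protein. Then write down the straightforward conclusion, which is that replacing these two arginines impairs binding to PI3P-containing membranes.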